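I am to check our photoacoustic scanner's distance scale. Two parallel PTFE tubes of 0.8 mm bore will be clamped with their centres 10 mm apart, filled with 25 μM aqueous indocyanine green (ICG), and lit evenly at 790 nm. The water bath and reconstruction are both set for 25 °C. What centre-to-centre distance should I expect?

Sound speed is the obvious worry, but the reconstruction already matches the bath's temperature.

I also notice a dilute solute surrounded by a lot of plastic. Surfaces can accumulate molecules, which misleads whenever the answer depends on their remaining free. ICG does adsorb to PTFE and apparently aggregates, turning a disc into a ring and moving the peak about 20 nm to the red. If I wanted a spectrum, I would need sulfate standards alongside to tell container from instrument.

But I only want a distance. A ring lining the bore has the same centre as a disc filling it, and the dye still absorbs strongly at 790 nm. I'll scan as planned, locate both centres, and expect 10 mm if the scale is right.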